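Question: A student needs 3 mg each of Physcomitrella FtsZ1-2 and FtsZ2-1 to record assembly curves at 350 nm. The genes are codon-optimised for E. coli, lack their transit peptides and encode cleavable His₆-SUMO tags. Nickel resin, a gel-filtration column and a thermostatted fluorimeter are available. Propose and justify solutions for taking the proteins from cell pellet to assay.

Model answer: Rare codons often threaten plant gene expression in bacteria, but these genes are already optimised. The open decision is what will keep unfamiliar proteins dissolved. Copying a relative's recipe or the native compartment can fail, since homologues differ at their surfaces and a buffer reproduces little of a cell. Here, either choice risks losing protein to precipitation and making sound constructs seem useless.

These two isoforms aggregate at neutral pH and when salt is raised. This is an unexplained observation, which could not be deduced from Arabidopsis FtsZ or the stroma.

The student should lyse in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, add 0.5 mM GDP during cleavage, and keep gel filtration alkaline. KOH should set the pH, as sodium is inhibitory. The assay buffer is 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, with 7.5 µM protein followed at 25 °C, with and without 5 mM GTP.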